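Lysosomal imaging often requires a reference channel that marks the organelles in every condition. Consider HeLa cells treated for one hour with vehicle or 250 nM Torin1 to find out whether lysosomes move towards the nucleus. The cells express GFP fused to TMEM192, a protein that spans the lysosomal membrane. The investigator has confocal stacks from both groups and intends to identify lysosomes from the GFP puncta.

Torin1 can undermine a marker whose recruitment depends on the Rag GTPases. Unlike starvation, it traps mTORC1 on lysosomes, and AP-5/SPG11/SPG15 falls below fed levels within an hour, possibly through competition. TMEM192, however, is embedded in the bilayer. It has no Rag-dependent recruitment step for the trapped kinase to block, so the standard analysis applies. Segment the GFP puncta with a common threshold, measure their distances from the nuclear edge, and average these for each cell. Then compare the treated and vehicle groups across independent replicates.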